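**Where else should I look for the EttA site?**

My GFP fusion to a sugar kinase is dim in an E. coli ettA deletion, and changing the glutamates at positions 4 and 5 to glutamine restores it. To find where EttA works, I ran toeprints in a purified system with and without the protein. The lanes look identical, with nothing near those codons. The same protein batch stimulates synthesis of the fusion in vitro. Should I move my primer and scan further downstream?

**Best answer**

Keep your primer. Ribosomes may be falling off at those glutamates, and departed ribosomes leave no toeprint. Try EttA-EQ2, which binds ribosomes but cannot hydrolyse ATP to leave. Run buffer, active EttA and EQ2, starting at 5 µM protein, on both your native and glutamine templates. EQ2 holds some ribosomes at initiation, but others can reach the motif and be caught there. Lower the dose if only the start band appears. An internal EQ2 band missing from both the buffer lane and the EQ2-treated glutamine template suggests a captured unstable complex.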